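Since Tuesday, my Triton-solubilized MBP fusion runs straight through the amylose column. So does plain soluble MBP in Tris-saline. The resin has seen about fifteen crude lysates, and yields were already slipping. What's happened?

Most likely the resin is worn out. Crude E. coli lysates contain amylase that degrades the amylose, and lipids and debris foul what remains. Fifteen lysates is well beyond the three to five uses usually recommended, and the slipping yields fit. Triton can weaken binding of some fusions, but it wouldn't explain plain MBP failing in detergent-free buffer.

To confirm, put about 100 µL each of old and fresh resin in separate tubes, wash with newly made buffer (20 mM Tris pH 7.4, 200 mM NaCl, 1 mM EDTA), and mix each with about 100 µg of maltose-free MBP for 30 minutes. Wash, elute with 10 mM maltose, and run the unbound and eluted fractions on a gel.

1. If only fresh resin binds, the old resin is degraded or fouled, and I'd replace it. If you're waiting on an order, try three column volumes of water, three of 0.1% SDS, one of water and five of buffer, at room temperature so the SDS stays dissolved. This removes fouling but cannot restore digested amylose.

2. If both bind, suspect maltose left on the column or in a buffer made around Tuesday. Remake the buffers and re-equilibrate thoroughly.

3. If neither binds, check the MBP sample. Previously eluted MBP carries maltose that is slow to dialyze away, so repeat with fresh MBP lysate.

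For the next prep, grow the cells with 0.2% glucose to repress amylase, clarify well, clean the resin promptly, and retire it after about five runs. If your fusion is in the membranes, pelleting and washing them before solubilization removes much of the amylase. Should the fusion alone bind poorly to new resin, dilute the Triton to about 0.05% or switch to DDM, and batch bind for two hours at 4°C. Nickel resin is the fallback if you have a His tag.

Keep any recent flow-through cold, because you can probably recover the fusion on fresh resin.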